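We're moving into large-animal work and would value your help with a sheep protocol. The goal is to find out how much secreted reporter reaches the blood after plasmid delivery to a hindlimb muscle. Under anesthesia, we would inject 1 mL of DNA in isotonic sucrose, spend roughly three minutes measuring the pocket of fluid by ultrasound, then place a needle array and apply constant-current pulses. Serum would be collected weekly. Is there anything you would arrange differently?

I would move the ultrasound measurement to after the pulses. In mouse calf muscle, sucrose lowers conductance only briefly, and delaying constant-current pulses by a minute roughly halves expression, probably because the field weakens as conductance recovers. How sheep muscle behaves with your volume and array is unsettled, so don't count on the larger bolus to buy time.

Program the stimulator and connect the array before any needle goes in. Place the array, inject between its electrodes, and pulse immediately. Log the interval and voltage.

If the project truly requires a scan before pulsing, first measure conductance, G = I/V, at fixed current at baseline and at 0, 1 and 5 minutes after injection, using separate muscles. No drop means you should check placement, leakage and salt in the DNA solution. A lasting drop means you should compare expression with and without the wait before permitting it. I would expect a drop followed by a rebound, so plan to pulse each sheep as soon as the syringe is empty and scan afterward.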